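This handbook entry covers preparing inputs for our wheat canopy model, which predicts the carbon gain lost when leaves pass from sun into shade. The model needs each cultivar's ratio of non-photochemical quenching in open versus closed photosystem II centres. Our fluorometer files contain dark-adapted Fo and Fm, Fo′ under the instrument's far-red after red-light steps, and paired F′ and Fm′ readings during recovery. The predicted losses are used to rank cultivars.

1. Measure an inert fluorescent standard at the recorded settings to obtain g, its far-red-on signal divided by its far-red-off signal. Check a non-fluorescent blank for offsets. Integrated far-red can increase measuring intensity, so raw Fo′ can understate quenching and hence the predicted carbon loss.

2. Divide readings collected under far-red by g. Even slight inflation matters, because Fo and Fo′ are close.

3. Remove a constant photosystem I contribution from every reading, because it dilutes quenching. If it is unmeasured, try values around 30% of Fo.

4. Divide (Fo/Fo′ − 1) × Fm/Fo by Fm/Fm′ − 1 to get the model input. Do not borrow a ratio, since it varies with genotype.

5. Confirm it against the slope of Fm/F′ − 1 versus Fm/Fm′ − 1, whose near-simultaneous readings guard against relaxation. Use only reopened centres without actinic light, and fit single leaves because intercepts can differ.

6. Resolve disagreements before ranking cultivars, and rerun the model across the photosystem I range to see whether the order holds.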